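A hasty reader would call every cell with macrophage markers in inflamed mouse skin a macrophage. Yet cells bearing the neutrophil marker Ly6G can display them too, so macrophages are overcounted and receive credit for another population's activities.

The same reader would call every pink chickpea nodule infected with symbionts. After cytokinin treatment, though, uninfected growths can also become pink, through an unknown pigment. Both mistakes assume that a trait has only one owner, whatever the circumstances.

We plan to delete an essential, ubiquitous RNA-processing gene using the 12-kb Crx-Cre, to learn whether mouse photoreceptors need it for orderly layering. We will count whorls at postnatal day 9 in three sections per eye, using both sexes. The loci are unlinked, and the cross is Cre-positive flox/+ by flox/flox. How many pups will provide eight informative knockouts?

Match the parts before calculating.

| Trait | Presumed owner | Other owners |
|---|---|---|
| Macrophage markers | Macrophages | Ly6G-positive cells |
| Pink centre | Infected nodules | Uninfected growths |
| 12-kb Cre activity | Photoreceptors | Pigment epithelium, brain |

Here the other owners lose a vital gene, so extra replicates could merely strengthen a false claim about photoreceptors. With both cytosolic HSP90s removed, this driver brings whorls and systemic illness, while the 219-kb BAC-Crx-Cre prevents outer segments without either. Epithelial damage is a plausible but untested explanation for the whorls, and other genes may differ.

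Switch to the BAC line, and schedule a tdTomato reporter cross first to verify that it spares the epithelium. Then budget about 32 pups, which on average gives eight knockouts and eight Cre-negative flox/flox controls.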